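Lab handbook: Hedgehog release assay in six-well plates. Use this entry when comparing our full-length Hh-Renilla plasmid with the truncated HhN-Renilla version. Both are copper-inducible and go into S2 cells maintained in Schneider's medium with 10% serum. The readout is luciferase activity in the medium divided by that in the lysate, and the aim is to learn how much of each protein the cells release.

1. After transfection, add 4 µL of 250× water-dispersible cholesterol per mL of complete medium for five days. Hh needs cholesterol to cleave itself, S2 cells make none, and serum may supply too little.
2. Induce for 36 hours with 100 µM copper sulfate in freshly supplemented medium, because new precursor keeps consuming cholesterol.
3. Treat both constructs alike. Relieving a shortage raises Hh cleavage and secretion without raising HhN secretion.
4. Blot lysates before attributing low release to the anchor. Uncleaved precursor, near 80 kDa, stays inside cells and lowers the ratio.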